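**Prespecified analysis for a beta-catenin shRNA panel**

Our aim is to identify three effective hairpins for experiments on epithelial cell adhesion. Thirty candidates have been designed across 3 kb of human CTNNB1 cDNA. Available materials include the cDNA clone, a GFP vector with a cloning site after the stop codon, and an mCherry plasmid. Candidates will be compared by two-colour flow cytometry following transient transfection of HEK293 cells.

**Reporter design.** Each candidate will be judged on a short reporter containing about 400–650 bp of native sequence. Although one 3 kb construct would seem to treat all candidates equally, it could underestimate silencing and favour those that happen to bind near GFP. No candidate will be eliminated solely on results from such a construct.

We will map the thirty sites first and leave out untargeted regions. Boundaries will keep sites close to the GFP junction while preserving a few dozen bases on either side. Adjacent fragments will overlap at a target wherever feasible. Each will enter the same vector separately, in the sense orientation, immediately following the stop codon.

**Measurement.** Cells will receive a hairpin, its matching reporter and untargeted mCherry. Because inserts can change baseline brightness, empty-vector and non-targeting controls will accompany every fragment. At 48 hours, we will derive an index for each channel by multiplying the percentage of positive cells by their geometric mean fluorescence.

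**Outcome and selection.** Percentage knockdown will equal 100 × [1 − (G/G₀)/(R/R₀)]. Here G and R denote the green and red indices, and G₀ and R₀ denote those of the same fragment with empty vector. Priority will go to candidates exceeding approximately 75% whose R/R₀ stays near one, as a changed red signal may indicate nonspecific effects.

**Quality checks.** Knockdown will be plotted against each site's distance from the junction, and shared targets will be compared across overlaps. A decline with distance or a conflict between fragments will trigger retesting closer to GFP, with no mathematical adjustment. Candidates separated by less than the between-fragment disagreement will be tied.

**Validation.** The fragment range has a small evidence base, and the contributions of length, distance and folding remain unresolved. Final selection will therefore depend on depletion of endogenous CTNNB1 mRNA, measured by RT-qPCR.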